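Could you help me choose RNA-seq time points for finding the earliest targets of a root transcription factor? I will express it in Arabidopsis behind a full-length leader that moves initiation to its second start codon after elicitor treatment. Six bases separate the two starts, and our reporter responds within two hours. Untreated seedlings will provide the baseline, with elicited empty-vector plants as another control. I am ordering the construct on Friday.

Most people would simply frameshift the first start, but ribosomes scanning past it would make your factor early, altering targets in your baseline.

Order two more changes together, because either alone may leak. Give the first start an adenine-rich context with a purine at −3, and add 15 spacer nucleotides. With one frameshifting base, your gap becomes 22. Exclude extra starts and decoy-frame stops from it.

Induction can survive this, although evidence is limited to one leader. Run an immunoblot time course, confirm that untreated seedlings lack detectable factor, and begin RNA sampling when it appears.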